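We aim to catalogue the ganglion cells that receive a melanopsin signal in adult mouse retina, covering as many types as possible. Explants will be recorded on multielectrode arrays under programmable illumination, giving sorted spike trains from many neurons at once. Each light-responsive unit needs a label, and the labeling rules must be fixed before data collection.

The customary first move is to block synapses and see what still responds. With 10 s steps, expect that to find only about a third of putative melanopsin cells, probably mostly M1, since weak currents may need synaptic drive to affect spiking. We will therefore accept a pass on either test below. They overlap little, so neither must confirm the other.

1. While the dark-adapted retina is drug-free, alternate cone-matched melanopsin-high and melanopsin-low spectra, both transiently saturating rods. Give ten 10 s presentations each, with 80 s dark gaps. Require extra firing to the high spectrum during the final 5 s or the next 10 s (p < 0.0025), unmatched in the opening 0.5 s.
2. Add 80 µM DNQX and 130 µM DL-AP4, and verify that flash responses vanish. Give ten 10 s, 460 nm steps, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Require the peak 10 s firing rate to exceed baseline (p < 0.0025).

Success differs among laboratories, so check both tests in melanopsin knockouts. Roughly a third of positives could be false.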